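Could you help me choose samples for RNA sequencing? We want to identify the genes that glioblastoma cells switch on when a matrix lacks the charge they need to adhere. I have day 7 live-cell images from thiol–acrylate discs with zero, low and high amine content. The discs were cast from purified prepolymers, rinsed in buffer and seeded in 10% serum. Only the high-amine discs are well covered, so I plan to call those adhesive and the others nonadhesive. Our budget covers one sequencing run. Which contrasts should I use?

Your discs had only a rinse between curing and seeding, and both of your labels depend on that choice. Purifying prepolymers does not remove what remains unbound after curing. Such residues probably hinder colonization, while high charge compensates. Your sequencing could therefore capture a response to residues that you would attribute to missing charge. Even a roughly tenfold density gap can close with further cleaning, so check the labels first.

Cast all three formulations again. Dialyze one set of cured discs against plenty of water for several days, with daily changes, and disinfect it for an hour in 70% ethanol. Time two further sets to be ready on the same day, one simply rinsed and one given the ethanol without dialysis, since ethanol can also extract material. Put every disc through three sterile PBS washes and an hour in medium at 37°C.

Seed them together, with tissue culture plastic as a control. A count after a few hours will separate attachment from later growth. On days 3 and 7, measure live density, spread area and circularity, which is 4π × area/perimeter². Calculate the cationic-to-neutral density ratio for each preparation, and run a two-way ANOVA on biological replicates to test the interaction of charge with purification.

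Extend dialysis until neutral counts stop rising, as no minimum is established. Measure stiffness and swelling in PBS too, because ester hydrolysis could change the mechanics and thereby gene expression.

If neutral discs catch up, drop the nonadhesive label and sequence dialyzed discs to ask how charge affects attached cells. Look at shape before grouping samples, since cells on low-amine gels may stay rounded. If the gap persists, your original contrast is better supported. Your own pilot should decide, because this behavior has little testing across cell types and no residue has been identified.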